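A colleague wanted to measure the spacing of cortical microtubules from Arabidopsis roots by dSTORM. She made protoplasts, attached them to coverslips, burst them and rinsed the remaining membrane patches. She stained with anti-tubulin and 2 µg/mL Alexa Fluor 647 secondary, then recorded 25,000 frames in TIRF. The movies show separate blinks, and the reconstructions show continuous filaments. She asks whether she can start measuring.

Yes, she can. Ordinary secondary concentrations can spoil dSTORM in intact roots, where walls force deeper illumination and out-of-focus dye adds haze to overlapping blinks. Diluting toward 0.04-0.1 µg/mL may help there, though experience varies between labs and needs checking by titration. Her patches lie directly on glass, with no wall or overlying tissue, so TIRF works and that background is absent. She should keep 2 µg/mL, make the usual drift and precision checks, and measure the spacing. Drastic dilution would only risk gaps.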